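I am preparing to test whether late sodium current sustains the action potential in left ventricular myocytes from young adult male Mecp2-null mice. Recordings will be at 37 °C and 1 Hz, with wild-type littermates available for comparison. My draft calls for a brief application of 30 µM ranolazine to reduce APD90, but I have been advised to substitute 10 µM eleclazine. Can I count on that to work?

**Without the substitution.** Expect APD90 to increase. Ranolazine at 30 µM prolongs it in both mutant and wild-type cells, while still inhibiting late sodium current. The near absence of IKr in adult mouse ventricle does not protect you. Reading that result as evidence that late current is unimportant would be a mistake.

**With the substitution.** Yes, 10 µM eleclazine shortens APD90 under the conditions you describe. What remains unsettled is whether it does so through late current or through some other target.

**What to do.**

1. Replace ranolazine with eleclazine, and keep your temperature, pacing rate and acute exposure.
2. Give the drug to littermate cells as well. Their APD90 also drops, and can drop by a similar percentage, so a mutant response is no sign of abnormally large late current.
3. Obtain a steady predrug value from every cell and express the subsequent change as a percentage of it. Judge those changes against cells given vehicle for the same length of time.
4. Test a selective late current blocker from an unrelated chemical family. State that late current contributes only if this compound also shortens APD90.

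**If ranolazine has to stay in the project.** Lowering the concentration or pacing faster is not a demonstrated fix. For each new condition, record before and during exposure with matching vehicle runs. This reveals the direction of the response, though not its mechanism. Where APD90 falls relative to vehicle, ranolazine can serve as a shortening control, with no claim of selectivity. Where it stays level, opposing actions may be cancelling, so confirm late current block and try a different blocker. Where it rises, try eleclazine.

For the experiment you have drafted, take the advice and use 10 µM eleclazine in both genotypes.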